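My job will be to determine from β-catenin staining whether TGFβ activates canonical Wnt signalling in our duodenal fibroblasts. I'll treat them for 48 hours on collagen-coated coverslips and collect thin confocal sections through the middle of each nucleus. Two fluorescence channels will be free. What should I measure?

Glow from cytoplasm above the nucleus is the obvious objection, but thin optical sections largely dispose of it.

More troubling is that my first choice of score could rise by two routes, and I'd credit both to the interesting one. Picture-memory tests do this when they reward calling a lookalike "new", an answer that comes from forgetting as well as from spotting changes.

Nuclei can brighten through enrichment or because the entire cell gains β-catenin. I could mistake the second for signalling.

TGFβ can produce that general gain, "active" form included, without canonical transcription. Other groups report differing outcomes, so I must check ours. I'll add DAPI and a whole-cell stain, subtract secondary-only backgrounds, and compute each cell's nuclear:cytoplasmic ratio, comparing with vehicle by experiment. APC knockdown should push it up. If TGFβ leaves it level or lower despite brighter nuclei, I'll record accumulation and verify with AXIN2.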